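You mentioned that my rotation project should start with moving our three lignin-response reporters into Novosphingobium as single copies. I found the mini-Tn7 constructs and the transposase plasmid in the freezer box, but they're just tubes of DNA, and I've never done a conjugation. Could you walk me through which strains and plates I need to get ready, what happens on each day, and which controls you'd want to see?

First, get each plasmid into an E. coli donor. I'd use WM3064 or WM6026, which support pir-dependent plasmids and need diaminopimelic acid (DAP), so omitting it removes them. Check your maps for oriT and markers. Ask around for a conjugal helper plasmid such as pEVS104 too. You can manage without it, but Novosphingobium yields can be low and variable, and it tends to raise them even though these donors already carry transfer genes.

Prepare LB with 0.3 mM DAP plus each plasmid's antibiotic, mating plates of recipient medium with DAP only, and selection plates with the transposon's antibiotic (typically 50 µg/mL for kanamycin) without DAP.

1. On day 1, transform the three reporters, transposase plasmid and conjugal helper separately into the donor, including DAP during recovery. Streak Novosphingobium at 30 °C.
2. On day 3 or 4, start overnight cultures of all six.
3. Next day, wash 1 mL of each twice to remove antibiotics. Mix recipient, reporter donor, transposase donor and conjugal helper 2:1:1:1, pellet, spot in 50 µL on mating plates and leave overnight at 30 °C.
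4. The following day, scrape, wash away the DAP, and plate a tenth and the remainder on selection.
5. Three to five days later, restreak four colonies each, check both junctions by PCR and freeze two.

Recipient alone, each E. coli strain alone and a mating without the transposase donor should all give essentially empty plates. Test your recipient's antibiotic sensitivity beforehand, since sphingomonads usually resist streptomycin. Build an empty Tn7 strain alongside for reporter background.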